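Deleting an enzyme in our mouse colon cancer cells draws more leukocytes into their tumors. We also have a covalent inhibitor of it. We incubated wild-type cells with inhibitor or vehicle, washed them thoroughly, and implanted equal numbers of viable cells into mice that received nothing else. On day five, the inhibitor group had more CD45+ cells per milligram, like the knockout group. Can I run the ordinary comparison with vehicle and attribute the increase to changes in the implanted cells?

A hasty reading can credit cancer cells with something a drug did directly to the host. That risk arises with systemic dosing, which reaches leukocytes and their precursors and can reproduce a knockout's slow growth while reversing its effect on infiltration. Reports of this are mixed, so check it if you ever dose animals.

Your cells were treated in culture and washed, so the mice had no systemic exposure. Go ahead and compare counts per milligram, with each mouse as one replicate, and report the increase as an effect of pretreating the cells.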